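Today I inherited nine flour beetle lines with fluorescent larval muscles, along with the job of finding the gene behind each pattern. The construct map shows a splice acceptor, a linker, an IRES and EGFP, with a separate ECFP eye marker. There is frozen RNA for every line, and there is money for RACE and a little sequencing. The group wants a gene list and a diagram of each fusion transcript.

What catches my eye is the long stretch between the acceptor and EGFP. Fluorescence doesn't prove that any of it survives splicing. A host exon could join a cryptic acceptor just before the start codon and still light up muscle. Linker primers would then fail, or recover a rare transcript that matches the drawing. Splice scores won't settle this, since competing sites can score alike.

So I'll anchor everything in the EGFP coding sequence. First I'll align it with ECFP, because they are nearly identical, and put primer 3' ends on distinguishing bases wherever possible. My starting windows for the antisense primers, counted from the start codon, are 200–300 for reverse transcription, 120–180 for outer PCR and 50–100 for inner PCR. I may have to shift them to exclude the eye marker. Small bands get sequenced too, since losing the IRES would shorten the product.

For unresolved lines, I'll order long paired reads and keep the libraries separate. I'll search both orientations for enough of EGFP's first bases to exclude genomic matches, require a reporter mate, and discard pairs carrying the eye marker's leader or distinguishing bases.

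With either kind of data, I'll read upstream until the cassette match ends, trim off the cassette bases and map the remainder. A believable junction follows an AG in the construct and coincides with a beetle splice donor. That donor might belong to an unannotated untranslated exon tens of kilobases before the coding region. Flanking genomic PCR should place the insertion downstream of it, correctly oriented.

Then I'll compare acceptors between lines and inspect cassette coverage. Low IRES coverage is only supporting evidence, because structure can also suppress reads. If the IRES is missing, my diagrams must account for the host reading frame.

The evidence for such skipping is narrow, and I don't know that it happens in beetles. I'll draw whichever junctions I find.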